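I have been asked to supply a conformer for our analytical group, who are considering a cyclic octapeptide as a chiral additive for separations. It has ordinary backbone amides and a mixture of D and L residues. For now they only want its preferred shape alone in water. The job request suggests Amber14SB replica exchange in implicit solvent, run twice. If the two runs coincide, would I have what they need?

I should pool four protocols, crossing replica exchange and simulated tempering with Amber96 and Amber14SB. The suggested protocol often works, but a duplicate won't tell me whether it has worked here. Rings like this give better agreement between repeats than between protocols, and the repeated answer can be non-native. Since the mistakes tend to change with the protocol, a mixed ensemble weakens them.

For replica exchange I'll use OBC throughout, with eight replicas between 300 and 455.5 K, a microsecond each, and swaps every picosecond. For tempering I'll use eight levels between 300 and 500 K, ten microseconds, and moves every six picoseconds, with OBC under Amber96 and GBN2 under Amber14SB. The whole set costs less than one explicit-solvent run.

Then I'll throw away the first tenth and draw equally from the four sets of 300 K frames. Once they're aligned, I'll give HDBSCAN the backbone principal components carrying 80% of the variance.

This typically lands about 1 Å from the experimental backbone. The analytical group gets the centroid of the largest pooled cluster.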